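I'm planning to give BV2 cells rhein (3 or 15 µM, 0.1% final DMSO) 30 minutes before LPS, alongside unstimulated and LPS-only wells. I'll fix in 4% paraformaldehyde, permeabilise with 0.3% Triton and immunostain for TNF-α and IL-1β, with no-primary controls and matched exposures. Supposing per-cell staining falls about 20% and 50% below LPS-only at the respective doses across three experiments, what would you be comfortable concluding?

I'd be comfortable concluding that rhein pretreatment dose-dependently lowers cell-associated TNF-α and IL-1β in LPS-stimulated BV2 cells. I do wonder about the DMSO, since you don't say the LPS-only wells get it. But 0.1% usually does little to these responses, and both rhein doses carry the same amount, so solvent can't explain the step from 20% to 50%. Matching it in the controls is easy, though I wouldn't expect it to change the conclusion. Measuring per cell means fewer cells wouldn't in itself lower the signal, and matched exposures and no-primary controls cover imaging and background. Across three experiments, that reads as an anti-inflammatory effect, with staining roughly halved at 15 µM.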